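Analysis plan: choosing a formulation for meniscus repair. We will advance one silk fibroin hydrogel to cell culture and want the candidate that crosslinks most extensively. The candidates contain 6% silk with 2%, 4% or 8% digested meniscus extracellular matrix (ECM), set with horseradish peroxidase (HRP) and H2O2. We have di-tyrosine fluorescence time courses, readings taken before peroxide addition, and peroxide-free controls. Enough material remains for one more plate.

The choice will wait for that plate. ECM background can fall for roughly ten minutes once HRP and peroxide are both present, and more peroxide deepens the loss. Our starting readings and peroxide-free controls miss this, so candidates with different ECM contents could be misranked.

1. We will run the blends, silk alone, and each ECM concentration alone with identical doses of both reagents, reading before addition, immediately afterward, and every two minutes.
2. Silk and blend curves will be zeroed at F(0), the pre-peroxide reading, or the first reading afterward if dilution matters.
3. Each ECM curve will be zeroed at tmin, where its averaged trace is lowest. We will record the drop, D = F(0) − F(tmin).
4. From tmin onward, each blend will be compared with the sum of its components, without assuming that they must agree.
5. We will rank the plateaus twice, with and without the matching D added. This is only a rough check, because the loss inside blends is unknown.

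A candidate wins on fluorescence only if it leads both rankings and forms a stable gel. Candidates that swap places remain unresolved.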